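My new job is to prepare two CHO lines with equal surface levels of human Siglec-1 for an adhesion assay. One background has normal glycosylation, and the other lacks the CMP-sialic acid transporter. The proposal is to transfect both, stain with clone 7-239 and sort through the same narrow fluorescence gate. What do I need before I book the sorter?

I need equal brightness to mean equal receptor, and these backgrounds will differ greatly in sialylation. On mouse lymphoid cells overexpressing human Siglec-1, stripping sialic acid increases 7-239 staining while barely lifting that of clone 7D2. Extra receptor cannot account for that disagreement. Should CHO cells behave similarly, my shared gate would select transporter-deficient cells with fewer receptors, building a mismatch into every adhesion experiment.

A vial of 7D2 is cheap insurance. I'll keep the clones in different tubes so that they cannot interfere.

Sorting and expanding lines is expensive, so I'll first titrate both antibodies on the normally glycosylated transfectant, with and without neuraminidase. Reduced MAL-II lectin binding will tell me the digestion worked. If 7-239 gains far more than 7D2, it is out as my sorting stain. If both gain a lot, I'll need surface biotinylation and an immunoblot to compare the lines.

Even 7D2 can shift a little, so I'll call the match approximate. I'm ordering it today and planning the gate around it.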